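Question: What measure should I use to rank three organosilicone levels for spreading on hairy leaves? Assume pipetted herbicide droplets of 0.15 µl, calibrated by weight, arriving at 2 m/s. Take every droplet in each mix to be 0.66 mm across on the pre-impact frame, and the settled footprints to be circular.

Answer: The standard score divides by a size measured within each treatment, and any such reference can skew a ranking if the treatment changes it. With pipetted surfactants, that happens when bubbles enlarge droplets of the stronger mixes. Their scores can then fall while they wet more leaf, and you would have to rank by area.

This requires droplets that look larger than their liquid alone would make them. A sphere of 0.15 µl has a diameter of (6V/π)^(1/3), or 0.660 mm, exactly what you specify for every mix. That leaves no room for appreciable air.

Use the ordinary spreading factor. Measure each footprint's diameter at a common time after settling, divide by the imaged pre-impact diameter, and rank the means.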